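Read new mitochondrial SNAP label before any warm rest

In activated mouse CD8+ T cells that have divided once, essentially all live cells label for newly made SNAP-tagged mitochondrial protein, but the signal starts falling within an hour at 37°C. After two hours or more, cells with little old label have also lost their new label, while others keep both. Resting cells warm to release unbound dye can therefore make fast turnover look like absent synthesis. Read synthesis immediately after washing.

Autophagy drives this loss by delivering labeled protein to lysosomes. Bafilomycin A slows it, and autophagy-deficient cells largely keep their label.

Immediate reading is a workable way to detect synthesis, though not established as more accurate than a standard 30-minute washout. When setting up, check that labeled cells clearly exceed tag-negative and freshly blocked controls at time zero. If they do not, first try extra washes or less dye.

1. Label old protein with 3 µM SNAP-Cell 647-SiR about 16 hours after activation. A day later, block with 5 µM SNAP-Cell Block, allow 30–60 minutes for synthesis, then add 5 µM SNAP-Cell Oregon Green. Apply each reagent for 30 minutes at 37°C and wash it out, processing the controls alongside.
2. As a precaution, do the final washes at 4°C and hold cells on ice.
3. Acquire immediately by flow cytometry, gating by division number and old-label intensity.
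4. To follow turnover, return aliquots straight to 37°C with 20 nM bafilomycin A or vehicle, and read at 30 and 60 minutes. For a positive control for loss, compare two hours with and without 1 µM CCCP.
5. For each subset, calculate S(t) as median fluorescence minus that of time-matched tag-negative cells. Retention is S(t)/S(0). Higher retention with bafilomycin indicates lysosome-dependent loss, but do not expect the drug to stop loss completely.

This behavior is known for OMP25-SNAP with pH-sensitive Oregon Green in naive mouse CD8+ T cells activated in vitro for about 40 hours. How much a 30-minute washout biases subset comparisons is uncertain, so do not assume it is safe. With other cells, reporters or dyes, run the time course before relying on a warm washout, which remains appropriate where the specific signal is stable. A rest of at least two hours is also right for deliberately separating cells by turnover.

By default, estimate synthesis from the earliest clean reading and treat any warm rest as a chase.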